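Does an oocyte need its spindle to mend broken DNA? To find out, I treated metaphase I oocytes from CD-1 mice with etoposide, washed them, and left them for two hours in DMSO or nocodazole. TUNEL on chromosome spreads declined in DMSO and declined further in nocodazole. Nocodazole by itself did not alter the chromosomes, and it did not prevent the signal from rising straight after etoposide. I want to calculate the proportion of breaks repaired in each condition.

Start from how the fluorescence is made. A break contributes only if the labelling enzyme reaches it, so signal above baseline is proportional to the number of breaks, n, times the accessible share, p.

Fresh damage gives a signal proportional to n₀p₀, and recovery gives n₂p₂. It follows that:

(recovered − undamaged)/(freshly damaged − undamaged) = (n₂/n₀)(p₂/p₀).

One minus this fraction is the proportion repaired only when p₂ equals p₀. However, damaged bivalents recovering without microtubules lose their cruciform shape and their normal cohesin and condensin patterns. This probably lowers p₂, although access has not been measured directly. The bias can make the group with impaired repair look best, so treat your extra decline as probable under-detection.

Neither control examines p₂. Disorganisation needs damage as well as spindle loss, so nocodazole alone looks harmless, and the immediate rise tells you only about p₀. With no established correction factor, you need a measurement that does not contain p.

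1. Prepare undamaged, freshly damaged and recovered oocytes in both DMSO and nocodazole, dividing each group between imaging and comet assays.
2. Record the fractions of cruciform bivalents and normal SMC3 and SMC4 axes first. Where groups differ, distrust their TUNEL comparison.
3. Measure alkaline comet tails, which form after lysis and need no labelling enzyme. They include single-strand lesions, so add neutral comets for a double-strand claim.
4. Apply the formula to each assay in each replicate. Claim better repair only if the comets agree. Dim TUNEL with persistent tails and disorganised bivalents indicates undetected damage.
5. Check the chromosome-to-pole ratio of phosphorylated MDC1. Expect nocodazole to blunt its rise, because microtubules recruit the CIP2A–MDC1–TOPBP1 repair complex from the poles. Taxol, which reduces structural disruption, makes a useful contrast.

Meanwhile, inspect your existing spreads for disorganisation. Their intensities alone establish neither better nor worse repair.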